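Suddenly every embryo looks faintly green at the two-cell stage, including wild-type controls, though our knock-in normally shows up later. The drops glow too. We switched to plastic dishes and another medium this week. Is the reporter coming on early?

Almost certainly not. Wild types have no reporter and the drops themselves glow, so this is background, most likely from the new medium (riboflavin or phenol red, for example) or the plastic.

Image embryo-free drops of the old and new medium on both glass and the new plastic, with your usual oil and identical settings. That shows which change is responsible. If all four glow, check the oil, filter cube, exposure and automatic contrast.

For scoring, use glass-bottomed dishes with your old medium or phenol red-free KSOM or M2. Rinse the embryos through a few drops first, since medium carries over. If they're developing normally, keep them and score at the usual stage, counting only those clearly brighter than wild types imaged alongside.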